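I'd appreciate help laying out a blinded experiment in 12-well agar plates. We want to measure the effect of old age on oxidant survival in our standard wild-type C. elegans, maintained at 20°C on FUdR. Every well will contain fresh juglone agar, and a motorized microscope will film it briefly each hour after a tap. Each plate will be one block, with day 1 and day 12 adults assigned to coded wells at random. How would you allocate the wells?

Put five ages in every block, with two wells each for days 1, 3, 5, 8 and 12. On juglone agar, worms raised like yours gain resistance until about day 3 and lose it afterward, and day 12 animals outlast day 1 animals. With only those two ages, even perfect blinding would leave you concluding that worms toughen as they grow old.

Start synchronized cohorts on staggered dates so that they can all be loaded in one session. Use 20 worms per well and at least three independently grown sets, and analyze hourly survival by repeated measures ANOVA, accounting for block.

Alongside these, test siblings on 2 mM paraquat with 25 µM FUdR, scored daily, and at 37°C, scored hourly for 8 hours. Rank the ages separately for each stressor, since they don't all share a peak.

Findings vary from lab to lab, so keep all five ages through the first three sets as a pilot. You should see the best juglone survival near day 3. Then fill later blocks with that best age and day 12, and report the difference as the loss.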